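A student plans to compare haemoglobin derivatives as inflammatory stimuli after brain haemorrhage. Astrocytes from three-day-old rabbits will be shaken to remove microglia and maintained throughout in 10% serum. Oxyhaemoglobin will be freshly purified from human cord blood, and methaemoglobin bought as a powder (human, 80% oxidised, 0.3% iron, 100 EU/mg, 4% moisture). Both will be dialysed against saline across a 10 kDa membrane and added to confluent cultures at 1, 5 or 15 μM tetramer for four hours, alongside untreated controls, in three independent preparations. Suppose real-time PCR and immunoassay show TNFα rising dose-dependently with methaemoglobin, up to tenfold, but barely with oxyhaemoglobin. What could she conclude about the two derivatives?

An astrocyte in these wells meets everything that remains in the protein preparation. At about 64.5 kDa, 1, 5 and 15 μM tetramer correspond to roughly 0.065, 0.32 and 0.97 mg/ml. At 100 EU/mg, the purchased methaemoglobin therefore brings about 6, 32 and 97 EU/ml, or roughly 0.6 to 10 ng/ml of endotoxin. Dialysis removes little, because endotoxin forms large aggregates and binds haemoglobin. Freshly purified oxyhaemoglobin probably carries far less.

Within minutes, serum LPS-binding protein and soluble CD14 deliver that endotoxin to TLR4 on responsive cells, including any microglia left after shaking. TNFα transcription rises within the first hour, and protein accumulates by four hours. These concentrations are ample for such a response, and they rise with the protein dose. Both assays would report real TNFα whichever component induced it.

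She can conclude only that this methaemoglobin preparation is more inflammatory than this oxyhaemoglobin preparation. Endotoxin could explain the whole difference, so it cannot be assigned to oxidation state. She should oxidise part of her cord-blood haemoglobin, remove the oxidant, confirm low endotoxin in both forms and repeat alongside a matched endotoxin-only control. TLR4 blockade would not settle the matter, since haem can also signal through that receptor.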